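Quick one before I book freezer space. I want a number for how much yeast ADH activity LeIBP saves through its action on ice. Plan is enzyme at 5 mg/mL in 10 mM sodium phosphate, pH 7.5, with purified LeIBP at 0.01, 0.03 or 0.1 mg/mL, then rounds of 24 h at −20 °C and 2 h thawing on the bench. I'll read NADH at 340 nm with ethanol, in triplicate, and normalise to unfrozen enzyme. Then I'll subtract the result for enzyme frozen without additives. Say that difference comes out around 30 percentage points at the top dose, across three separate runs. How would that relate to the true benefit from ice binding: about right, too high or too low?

The subtraction credits ice binding with everything that differs between the tubes, so the question is what else LeIBP brings.

Added protein can protect an enzyme nonspecifically, by crowding it or competing for damaging surfaces. That matters greatly for dilute enzymes. Here, however, 0.1 mg/mL LeIBP joins 5 mg/mL ADH, raising total protein by only 2%. The additive-free sample already has nearly the same bulk protection, and freeze concentration preserves that ratio. Direct stabilisation is also a poor explanation, since there is only roughly one LeIBP chain per eight ADH tetramers. Saving 30% of the activity at that dose points to action at the ice surface, where LeIBP accumulates selectively.

Sodium phosphate can acidify by several pH units on freezing as the disodium salt crystallises. Both samples experience this, and so little extra protein adds negligible buffering. The acidification may affect how much activity there is to save, making the number specific to this buffer, but it does not bias the comparison.

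Carryover from the LeIBP stock could matter, because glycerol or salts would concentrate during freezing and would not cancel. This becomes negligible if the purified protein is exchanged into the same phosphate buffer.

With buffers matched, 30 percentage points should be about right as the benefit from ice binding, for this dose, enzyme concentration and number of cycles. Nonspecific protection probably adds no more than a point or two, as a rough estimate. A set with 0.1 mg/mL albumin would check that cheaply, but is unlikely to change the figure.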